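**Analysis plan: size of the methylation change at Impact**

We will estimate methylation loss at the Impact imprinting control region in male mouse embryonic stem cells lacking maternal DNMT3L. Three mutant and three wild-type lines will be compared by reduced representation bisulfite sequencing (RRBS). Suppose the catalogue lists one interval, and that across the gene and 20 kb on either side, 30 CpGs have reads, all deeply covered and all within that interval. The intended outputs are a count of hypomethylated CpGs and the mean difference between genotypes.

RRBS reads the genome in patches, and a locus can yield hits only at the CpGs that those patches cover. At Zac1 and Grb10 in these cells, covered CpGs lie between or beyond the WAMIDEX intervals, and strict overlap loses about half to nearly all of the hits. At Impact in this dataset, every CpG with reads is inside the catalogued interval. Filtering by that interval discards nothing, and a wider one would return the same 30 sites. We will therefore score the locus by ordinary overlap.

1. We will trim and align the reads with the standard RRBS settings, then extract methylated and unmethylated counts for each CpG in each of the six lines.

2. We will retain CpGs with at least 20 reads in every line, so that both genotypes are compared at the same positions. Percentage methylation will be 100 times the methylated count divided by the total count.

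3. We will test each retained CpG for a difference between genotypes, treating the lines as biological replicates and correcting for multiple testing. A hypomethylated CpG will be one that is at least 25 percentage points lower in the mutants, with q ≤ 0.01.

4. We will intersect the results with the catalogued Impact interval and give the number of hits alongside the number of CpGs tested.

5. We will average methylation over those tested CpGs within each line, then subtract the mean of the three mutant values from the mean of the three wild-type values. An intact imprint gives about 50%, because one parental allele is methylated, and severe loss gives a value near zero.

The report will present the hit count, the six line means and the genotype difference for the Impact interval exactly as catalogued.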